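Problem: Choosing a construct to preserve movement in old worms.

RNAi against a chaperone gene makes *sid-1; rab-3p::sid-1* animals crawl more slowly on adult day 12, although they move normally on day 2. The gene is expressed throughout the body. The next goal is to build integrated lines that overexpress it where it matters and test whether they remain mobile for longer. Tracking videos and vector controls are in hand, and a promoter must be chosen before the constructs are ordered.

Likely complication: The knockdown may not be confined to neurons by day 12. The *rab-3* promoter can become active in the intestine from around day 5, and *rab-3p::sid-1* animals can respond to intestinal RNAi. A late movement defect could thus reflect an ailing gut. Overexpressing from *rab-3* could repeat the same leak and appear to confirm a neuronal site. Removing the transgene is no test, as that removes the leak too.

Remedy: Locate the requirement before choosing the promoter.

1. Photograph a promoter reporter on adult days 1, 5, 10 and 12, especially the rear of the intestine. Old guts autofluoresce, so compare with age-matched nontransgenic animals.
2. Challenge the RNAi strain itself with *elt-2*, *bli-3* and *unc-112* RNAi to probe intestine, hypodermis and muscle, respectively. Include RNAi-competent and unrescued worms. A tissue that looks dark can still silence genes.
3. Cross in a broadly expressed fluorescent reporter, feed RNAi against it, and compare each tissue with vector controls through day 12. This is the key check, because the developmental phenotypes in step 2 can miss late activity.
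4. Put the unrescued *sid-1* mutant through the same tests, as some intestinal silencing can survive the mutation. Chaperone RNAi should leave its late movement and lifespan unchanged.
5. Silence the chaperone in an *rde-1* mutant carrying *nhx-2p::rde-1*. Confirm intestinal knockdown and track crawling on day 12.

Decision: Build neuronal lines if silencing remains restricted or independent results exclude the other tissues. Normal crawling despite verified gut knockdown supports that choice. If gut knockdown causes similar slowing, build both intestinal and neuronal lines, since either tissue could contribute. Check each new promoter in old animals as well.

While the site is unresolved, record the requirement as lying in transgene-expressing cells, with a neuronal role unproven. Only a few *rab-3* lines have been characterized, and onset and strength may differ in yours.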